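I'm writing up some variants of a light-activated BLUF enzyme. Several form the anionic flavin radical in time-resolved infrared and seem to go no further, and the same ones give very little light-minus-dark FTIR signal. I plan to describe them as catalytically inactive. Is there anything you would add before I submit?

Please assay them under continuous light first, as their efficiency could still be close to wild type. A yield too low to see per flash can build up active protein over seconds, and difference FTIR cancels whatever is already active in darkness, so it cannot confirm your conclusion. Measure light and dark rates across substrate concentrations beside wild type, and report kcat, KM and kcat/KM. Also look for a small flavin red shift during sustained illumination. That can signal surviving function, but the evidence is sparse, so let the rates decide.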